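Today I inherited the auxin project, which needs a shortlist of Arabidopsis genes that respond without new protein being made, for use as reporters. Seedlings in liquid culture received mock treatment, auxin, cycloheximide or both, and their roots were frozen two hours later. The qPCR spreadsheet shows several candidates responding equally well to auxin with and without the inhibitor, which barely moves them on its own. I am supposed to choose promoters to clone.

Equal endpoints could conceal a suppressed start, since RNA can go on accumulating under cycloheximide even when the inhibitor-only control is flat. The evidence for this comes from heart cells, so I need to check roots myself. Before cloning, I'll locate onset with an auxin time course and run all four treatments at onset and two hours. Candidates that consistently keep over 80% of their linear rise above mock make my shortlist. Those losing 20–80% early are probably second phase, however well they recover. Until then, their class remains open.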